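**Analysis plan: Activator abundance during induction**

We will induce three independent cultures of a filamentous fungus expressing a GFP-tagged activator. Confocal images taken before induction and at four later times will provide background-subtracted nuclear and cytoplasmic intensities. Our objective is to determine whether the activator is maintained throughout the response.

The primary outcome will be the loading-normalized full-length band on anti-GFP Western blots of biomass frozen at each imaging time. Intensity alone is insufficient because GFP can survive degradation of the activator and may stay nuclear, leaving the cytoplasm dark while the activator dwindles.

We will divide the full-length signal by the sum of all GFP-specific bands, including free GFP at 27 kDa. Fluorescence will serve as a proxy only if this fraction stays high. Nuclear amounts will require blots of nuclear fractions. Where blots are missing, abundance will be reported as undetermined.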